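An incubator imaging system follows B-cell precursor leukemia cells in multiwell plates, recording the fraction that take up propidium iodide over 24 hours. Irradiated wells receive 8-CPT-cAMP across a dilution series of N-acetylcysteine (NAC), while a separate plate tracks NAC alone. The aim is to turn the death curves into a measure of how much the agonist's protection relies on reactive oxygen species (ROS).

Add unirradiated wells containing scavenger and agonist together, and read them before anything else. The reason follows from how a cell comes to be counted alive.

It must survive both its chemical treatment and the radiation. Let U be the fraction surviving the chemicals, and K the fraction of those that radiation kills. Irradiated viability is then V = U × (1 − K), so K = 1 − V/U.

A fall in V can therefore come from a higher K or a lower U. Wells with NAC alone cannot separate these, because U collapses only when 8-CPT-cAMP is also present. Expect that mixture to kill a third or more at 10 mM NAC and most cells at 30 mM, apparently regardless of scavenging. Toxicity can thus produce a convincing dose response, and lower doses are not known to be safe.

Dividing by U isolates radiation killing only if the chemicals leave comparable cells behind. Heavy apoptosis undermines that assumption, so neither division nor subtraction rescues a toxic mixture. This leads to the following procedure.

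1. Replace NAC with 100 μM ascorbate, given for one hour at 4 × 10⁵ cells/mL.
2. Add 100 μM agonist, arranging vehicle, agonist, ascorbate and combination wells on two plates. After 45 minutes, irradiate one plate, using 10 Gy for REH cells.
3. Stain parallel wells with CellROX Green two hours later to verify that ascorbate suppresses treatment-induced ROS. Include 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate.
4. At 24 hours, change scavenger if the unirradiated combination kills clearly more than either component.
5. Otherwise, calculate protection as P = K(without agonist) − K(with agonist), both with and without ascorbate.

If ROS and P both shrink, dependence is supported, pending a second compatible scavenger. An unchanged P despite lower ROS argues against it.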